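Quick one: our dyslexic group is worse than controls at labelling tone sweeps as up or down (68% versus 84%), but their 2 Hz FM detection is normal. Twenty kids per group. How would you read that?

My best bet is difficulty attaching labels to sounds. Calling a sweep up or down means mapping pitch onto a spatial word and remembering that mapping, whereas FM detection only requires noticing a wobble. Listeners also tend to call high sounds "up" and low ones "down", even with frequency randomised. If your sweeps are brief, a problem with rapid changes is also possible, since 2 Hz only tests slow ones. General inattention is less likely given the normal detection.

I'd run the sweeps in a three-interval oddity task, all three spanning the same frequency range, at short and long durations, say 50 and 300 ms. Normal discrimination with poor labelling points to the labels or pitch height, while failure only on short sweeps suggests a temporal limitation.

Plot the individual scores first, though. With twenty per group, a handful of children guessing or reversing the labels could explain much of that gap. If frequency varied, see whether higher sweeps drew more "up" responses in each group. Check musical training too.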